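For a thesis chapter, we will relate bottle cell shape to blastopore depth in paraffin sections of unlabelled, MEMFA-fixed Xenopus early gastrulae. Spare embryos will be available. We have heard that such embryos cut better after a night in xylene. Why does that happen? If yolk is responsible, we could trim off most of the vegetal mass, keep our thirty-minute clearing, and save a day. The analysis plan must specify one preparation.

**Rationale.** The cause is unknown. The improvement is a bench observation that runs against the usual warning about brittleness, and yolk is only a possible explanation. We therefore cannot count on trimming to replace long clearing, and will leave the embryos whole.

**Preparation.** After ethanol and isopropanol, embryos will receive 12–16 hours in xylene and one hour in paraffin at 65°C. We will first split a dehydrated batch of spares between this and thirty-minute clearing, scoring intact sections per embryo blind. Unless the short time does as well or better, all bottle cell measurements will come from embryos cleared overnight.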